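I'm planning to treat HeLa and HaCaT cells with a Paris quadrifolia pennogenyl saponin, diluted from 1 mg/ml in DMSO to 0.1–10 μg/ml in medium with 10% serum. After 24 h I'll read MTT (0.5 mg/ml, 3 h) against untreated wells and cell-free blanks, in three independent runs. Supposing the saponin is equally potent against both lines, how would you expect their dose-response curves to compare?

If this comparison gave a wrong answer despite healthy untreated wells and clean blanks, the likeliest unseen step would be solvent addition. DMSO rises with dose, and neither control contains cells exposed to it. A line that tolerated DMSO poorly could therefore appear more sensitive to the saponin.

The dilutions limit that risk. DMSO is 0.01% at 0.1 μg/ml, 0.1% at 1 μg/ml and 1% only at the top dose. Both lines generally tolerate a few tenths of a percent for 24 hours, while 1% might lower the signal by roughly 5–20%. Pennogenyl saponins are typically cytotoxic at around one to a few μg/ml, so the steep part of each curve should fall where the solvent does little. At the top dose, few cells should remain for it to affect. Separating the midpoints would require substantial, unequal toxicity at about 0.1–0.3% DMSO, which is unlikely.

The lines may also reduce different amounts of MTT per cell. That changes raw absorbance, but it divides out when each line is normalised to its own untreated wells, provided the cultures are subconfluent and the readings are in the linear range.

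Given equal potency, the normalised curves should nearly overlap, starting close to 100%, falling over the same concentrations and giving IC50 values that agree within run-to-run scatter. Any solvent contribution should be small and confined to the highest doses. A 1% DMSO well would document this, but is unlikely to change the reading that the saponin shows no selectivity for HeLa over HaCaT.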